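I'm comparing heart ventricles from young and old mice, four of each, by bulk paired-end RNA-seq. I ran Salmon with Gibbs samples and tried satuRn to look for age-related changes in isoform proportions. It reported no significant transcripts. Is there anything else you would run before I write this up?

Yes, because satuRn often misses real switches at that sample size. Run catchSalmon, then remove the noise of ambiguous read assignment with `catch$counts / catch$annotation$Overdispersion`. After filtering and normalizing, use glmQLFit followed by diffSplice in edgeR 4.6 or later. Expect considerably better power with false discoveries controlled.

Don't recycle that matrix into satuRn, whose ordering deteriorates unless counts stay raw. Division benefits edgeR, limma and DEXSeq, while doing little for DRIMSeq. Experience differs between labs, so inspect your t-test P-value histogram, which should show only a peak near zero on a flat background.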